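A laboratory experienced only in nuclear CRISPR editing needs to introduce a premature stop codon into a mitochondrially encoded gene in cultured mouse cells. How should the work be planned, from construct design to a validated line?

Use a DddA-derived cytosine base editor (DdCBE), a pair of mitochondrially targeted TALE proteins that each carry half a deaminase. Guide RNAs are not imported efficiently, and cutting mtDNA mostly destroys it. Allow roughly three to four months.

1. Check the published MitoKO set first, which targets all 13 mouse mitochondrial protein genes and may save you the design work.
2. Otherwise, choose an early codon using the vertebrate mitochondrial code. TGA encodes tryptophan here, and editing the opposite strand turns it into a TAA stop in DddA's preferred context, a C following a T. Glutamine codons are an alternative, with DddA11 helping in other contexts. Sequence your own line and avoid overlapping genes.
3. Design two TALEs per side, each recognizing about 15 to 18 bases, around a 14 to 18 bp spacer with few other editable Cs. Orientation influences which strand is edited, so with the G1333 split, centre the target C and put the C-terminal half on the TALE recognizing the opposite strand (the coding strand for tryptophan codons). Confirm against the reverse arrangement, and test G1397 in both orientations, with a different fluorescent marker on each half.
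4. Transfect NIH/3T3 or similar cells with about 1 µg of each plasmid per six-well dish well, and sort double positives at 24 to 48 hours. Include untreated and catalytically dead controls. Use high-glucose medium with 1 mM pyruvate and 50 µg/mL uridine so that respiration-deficient cells survive.
5. Sequence amplicons at about day 7, using primers that avoid nuclear mtDNA copies, and choose the pair with the best editing and fewest bystanders. If mtDNA-wide off-target editing is well above untreated levels, lower expression with a hammerhead ribozyme before the polyadenylation signal, T2A linkage of the monomers, or both. Recheck on-target editing, which may also fall.
6. Clone single cells. Each holds hundreds to thousands of genomes, so expect a range of mutation loads. Defects often need more than 60 to 90%, and if editing plateaus, repeat transfection and sorting every two weeks or so before cloning.
7. Validate at least three independent clones by whole-mtDNA sequencing, copy number, immunoblotting or blue native PAGE, oxygen consumption and growth in galactose. Confirm that the editor is gone.

Keep unedited and intermediate clones as matched controls, since ordinary cDNA rescue is unreliable for these genes. Freeze early and recheck heteroplasmy at each experiment, because it can drift.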